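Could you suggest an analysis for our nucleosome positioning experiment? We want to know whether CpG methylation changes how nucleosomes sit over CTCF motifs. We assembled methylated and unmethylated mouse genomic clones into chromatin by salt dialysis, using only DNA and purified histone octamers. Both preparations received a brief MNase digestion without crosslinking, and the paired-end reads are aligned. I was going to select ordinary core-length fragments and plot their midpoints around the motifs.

Your selection is suitable. It becomes risky in lightly digested native chromatin from cells, where sites occupied by CTCF can release fragments of about 122–137 bp, with a tail reaching core length. Bound factor may then be scored as nucleosome. Your assemblies contain only histones and DNA, so there is no CTCF to protect anything, and discarding the 147 bp class would waste good reads.

1. Confirm that the two preparations were digested to a similar extent.
2. Keep fragments of about 138–161 bp in both.
3. Orient the motifs and count fragment midpoints around them in 10 bp bins.
4. Smooth over three bins and divide each profile by its mean across the plotted region.
5. Overlay the methylated and unmethylated profiles, reading differences as changes in positioning rather than absolute occupancy.

Reports of protected lengths at CTCF sites vary between labs and protocols, so plot length against distance from the motif to check that your window captures the main population. A core-length peak on the motif can be read as a nucleosome in the usual way.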